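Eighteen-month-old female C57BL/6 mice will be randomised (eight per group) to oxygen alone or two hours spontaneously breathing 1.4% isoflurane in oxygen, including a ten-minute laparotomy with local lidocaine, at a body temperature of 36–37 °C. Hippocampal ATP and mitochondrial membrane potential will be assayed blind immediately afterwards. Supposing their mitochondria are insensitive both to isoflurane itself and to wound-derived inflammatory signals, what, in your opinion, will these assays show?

With direct drug and inflammatory effects excluded, the remaining route is a failure of oxygen or fuel supply. Isoflurane lowers blood pressure and depresses breathing, especially in older mice, but depleting hippocampal ATP would take severe hypotension, hypoxaemia or hypoglycaemia. These are unlikely at 1.4%, an ordinary maintenance dose, with brief surgery and maintained temperature. Breathing oxygen protects saturation despite moderate carbon dioxide retention, while isoflurane dilates cerebral vessels, reduces the brain's energy demand and tends to raise blood glucose. Supply should therefore keep up with demand. I would expect both ATP and mitochondrial membrane potential to be essentially the same in the two groups.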